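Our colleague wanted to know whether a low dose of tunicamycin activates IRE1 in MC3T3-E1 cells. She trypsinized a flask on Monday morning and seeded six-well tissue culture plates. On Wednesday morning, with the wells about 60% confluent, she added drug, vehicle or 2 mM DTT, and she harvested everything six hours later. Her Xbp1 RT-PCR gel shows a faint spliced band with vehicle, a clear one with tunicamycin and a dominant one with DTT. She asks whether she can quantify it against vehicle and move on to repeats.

Yes, she can. The thing to look for when reviewing such an experiment is how long the cells had been on the plate. In MC3T3-E1, attachment and spreading cause substantial Xbp1 splicing without any drug, peaking about six hours after seeding and subsiding by 24 hours. Cells seeded and assayed on the same day therefore give an inflated control, which can hide a weak response.

Her cells went in on Monday and were treated on Wednesday. They had rested for about 48 hours and were still subconfluent, so the response to passaging was over before she added anything. Her six hours were counted from dosing, and the vehicle wells provide a proper resting baseline.

She should measure the spliced (S) and unspliced (U) bands, calculate S/(S + U) for each lane, and divide the treated fraction by the vehicle fraction. She should report the fractions alongside that fold change. The DTT lane confirms that the assay detects splicing. The independent repeats can go ahead on the same schedule.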